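Comparing mutant mice with their littermates is meant to reveal what a mutation does. Yet a mildly overactive immune sensor can leave intestinal IL-18, the signal it activates, looking normal. Gut microbes induce IL-18 in both groups, probably drowning out the difference, which can emerge in germ-free animals. When the background delivers the same stimulus as the treatment, the contrast shrinks.

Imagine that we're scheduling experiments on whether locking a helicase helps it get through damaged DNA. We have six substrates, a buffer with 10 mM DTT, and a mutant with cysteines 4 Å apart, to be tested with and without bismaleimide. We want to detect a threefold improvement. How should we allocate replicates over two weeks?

First ask whether threefold is even observable. Our untreated enzyme is the normal littermate, and a spontaneous disulfide could do for it what the microbes do. With half its molecules locked as effectively as by crosslinker, the improvement can't exceed twofold. No number of replicates would rescue that.

Expect this mutant to behave as locked already. In one helicase, the presumed disulfide tolerates 10 mM DTT, and activity drops only beyond about 50 mM. Give the first days to a 0–150 mM DTT series on untreated mutant, crosslinked mutant and wild type. Adopt the lowest concentration at which untreated activity settles at a minimum relative to crosslinked activity. Keep it in every reaction, and calculate your replicates from the variance measured there.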